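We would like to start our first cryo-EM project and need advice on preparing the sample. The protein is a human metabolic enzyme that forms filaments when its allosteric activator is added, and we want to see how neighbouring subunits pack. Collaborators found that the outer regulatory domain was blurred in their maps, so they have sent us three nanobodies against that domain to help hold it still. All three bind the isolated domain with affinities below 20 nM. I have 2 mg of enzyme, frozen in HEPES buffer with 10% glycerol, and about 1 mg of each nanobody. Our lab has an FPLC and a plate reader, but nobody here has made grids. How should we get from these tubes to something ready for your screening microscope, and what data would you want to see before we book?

First check that the enzyme still forms filaments with each nanobody. Regulatory domains often bind the activator or make packing contacts, so a tight binder could dismantle what you want to image.

1. Thaw about 0.5 mg, spin it, and remove the glycerol by gel filtration into 20 mM HEPES pH 7.5, 150 mM NaCl and any required cofactors. Check activation on your plate reader.
2. Assemble filaments using your collaborators' conditions. Compare enzyme alone, enzyme with activator, and activated enzyme with each nanobody at 1.5 per subunit, added before or after assembly.
3. Pellet small samples at about 100,000 g for 30 minutes and run gels, including controls with nanobody alone. You want nanobody pelleting with the enzyme.
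4. Let us help with negative stain at 0.02 to 0.05 mg/mL, to distinguish filaments from aggregates.
5. Bring the best combination for freezing with us, freshly assembled at 0.5 to 2 mg/mL with activator present throughout. Allow 3 µL per grid, and include filaments without nanobody.

Before booking, send the gel filtration trace, gels, activity data and stain images showing separate, reasonably straight filaments.

If all three nanobodies interfere, go ahead without them. An ordered core may well reveal the packing, and focused classification may recover some of the outer domain.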